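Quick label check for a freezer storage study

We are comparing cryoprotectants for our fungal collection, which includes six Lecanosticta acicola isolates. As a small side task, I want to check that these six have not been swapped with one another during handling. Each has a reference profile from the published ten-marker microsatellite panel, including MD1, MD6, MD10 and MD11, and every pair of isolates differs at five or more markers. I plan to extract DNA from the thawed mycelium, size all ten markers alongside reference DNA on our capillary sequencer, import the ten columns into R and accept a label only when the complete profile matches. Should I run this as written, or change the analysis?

Six isolates give me fifteen possible pairs, and even the closest pair differs at half the panel. For a swapped tube to pass, at least five marker calls would have to be wrong, each landing exactly on the allele expected for its label. Even allowing a few percent error per call, that is a remote prospect.

I should ask whether those differences are really separate evidence. Markers can be linked, or two primer pairs can cover the same repeat, which would matter if I were multiplying allele frequencies to estimate a population match probability. Here I am only choosing among six known profiles. Even if the four named markers collapsed into two loci, every pair would still differ at three or more, and a redundant column cannot erase a mismatch elsewhere. I gain nothing by pruning the ten columns.

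Next I consider sizing. Shifts between instruments can reach a base or more, comparable to a short repeat unit, but precision within a run is usually a fraction of a base. With reference DNA alongside, I can compare alleles directly. The mycelium is haploid, so I expect one main peak per marker, without heterozygote dropout to confuse things. A substantial mixture of two isolates would give extra peaks at several markers, while a failed reaction would leave a gap. Neither meets the requirement for a complete match.

Could storage itself change a profile? Frozen mycelium is essentially not dividing, and a rare repeat mutation during brief regrowth would have to take over much of the sample to replace the main peak. Even then, I would see an isolated mismatch, which could hold up a correct label but could not turn one isolate into another. Cryoprotectant carryover would at worst weaken amplification.

I would run this as written, keeping all ten markers and the complete-match rule. I am very confident that it will reveal any swap among these six isolates.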